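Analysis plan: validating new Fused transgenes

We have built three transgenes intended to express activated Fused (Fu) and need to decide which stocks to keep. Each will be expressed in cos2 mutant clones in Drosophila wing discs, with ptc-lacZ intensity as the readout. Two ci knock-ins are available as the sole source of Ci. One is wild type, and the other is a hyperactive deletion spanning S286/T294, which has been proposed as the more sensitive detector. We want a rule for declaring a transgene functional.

Transgenes will be judged using wild-type Ci. Without Cos2, activated Fu strongly stimulates Ci whose sites are intact, but leaves variants missing a site cluster unchanged or inhibits them. Hyperactivity with Cos2 present gives no protection. The deletion has lost Fu sites, so using it as the detector could make us discard a working kinase.

For each transgene, we will compare smo cos2 clones with and without Fu at matched ci dose. Activity will be clone intensity divided by border intensity in wild-type discs from the same experiment. The Fu effect will be activity with Fu minus activity without it, tested two-sided. A clear rise with wild-type Ci will count as a pass, and a strong transgene should roughly double activity.

Any deletion data will be analyzed separately, alongside smo clones that retain Cos2. We will stain full-length Ci and anterior Engrailed to check for reduced abundance and reporter saturation. The reversal rests on limited evidence with membrane-tethered Fu, so this paired comparison will check whether it holds for our constructs.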